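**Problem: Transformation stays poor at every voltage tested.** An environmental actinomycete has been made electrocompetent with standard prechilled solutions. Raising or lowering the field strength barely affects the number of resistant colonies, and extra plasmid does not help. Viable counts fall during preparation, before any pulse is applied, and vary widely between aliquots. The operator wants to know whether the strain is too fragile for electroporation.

**Possible cause:** The cells may be gathering into clusters in the cold. Each cluster produces a single colony, so aggregation can masquerade as cell death. It probably also restricts contact with DNA and makes pulse exposure uneven, which would explain why electrical adjustments disappoint.

**Action:**

1. Compare wet mounts taken before and after washing.
2. If clusters have developed, grow another culture and keep it off ice. Wash half in room-temperature water three times, then once in room-temperature 10% glycerol. Process the remainder cold as a reference.
3. Adjust the finished suspensions to the same density, ice both alike, and electroporate without delay at a single setting.
4. Judge them by dispersion and by efficiency, which is the colony count divided by both the DNA mass in micrograms and the fraction plated. Cells pulsed without DNA should give no resistant colonies.
5. Switch to room-temperature washes if their advantage holds in independent preparations.

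**Limits:** Experience with this change is sparse, and yields may remain modest. If the cold-washed cells are already well separated, look for another cause.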